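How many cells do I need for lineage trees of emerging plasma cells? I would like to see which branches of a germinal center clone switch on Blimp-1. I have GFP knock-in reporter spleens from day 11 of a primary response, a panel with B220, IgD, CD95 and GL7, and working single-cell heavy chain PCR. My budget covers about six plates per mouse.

Most people would fill those plates from the GL7-high germinal center gate, but no number of plates recovers what that gate excludes. Cells seem to lose GL7 as Blimp-1 climbs, so your trees would lack their more differentiated members.

Gate B220-positive, IgD-low, CD95-positive cells and display GL7 against GFP. Take the GL7-positive reporter-expressing cells, and add the mutated GL7-low or negative bright fraction. Leave out GL7-negative dim cells, whose largely germline sequences say little about branching. Evidence for that exclusion is limited, so spend a few wells confirming it, then budget from the clone sizes you find.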